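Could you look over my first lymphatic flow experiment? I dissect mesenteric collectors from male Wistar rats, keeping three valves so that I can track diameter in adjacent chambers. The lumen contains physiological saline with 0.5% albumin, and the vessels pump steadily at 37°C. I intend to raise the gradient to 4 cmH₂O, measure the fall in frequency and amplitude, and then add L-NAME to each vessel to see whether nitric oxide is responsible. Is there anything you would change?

Change the perfusate and split the experiment. In your present solution, three-valve segments will probably pump on unchanged, however healthy they are. The likely reason is inadequate shear through a long, resistive path, although that explanation is inferred.

1. Fill the tubing, pipettes and lumen with albumin saline containing 1 mM L-arginine, the precursor of nitric oxide. Most long segments then show inhibition. Describe it as enhanced.
2. Equilibrate for 45–60 minutes at 3 cmH₂O, then hold inlet/outlet pressures at 3/3, 4/2 and 5/1 for two minutes apiece.
3. Go back to 3/3 and require at least 75% of the starting amplitude within ten minutes.
4. Reserve L-NAME for other vessels that receive no arginine. The supplement often overcomes 100 µM L-NAME, so continued inhibition would not exclude nitric oxide. Raising the blocker to 1 mM weakens contractions by itself.
5. Make those other vessels two-valve segments, which usually respond without help. Test flow before and after 20–30 minutes of 100 µM L-NAME in the bath.

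Pilot this first, since wider pipettes might make supplementation unnecessary.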